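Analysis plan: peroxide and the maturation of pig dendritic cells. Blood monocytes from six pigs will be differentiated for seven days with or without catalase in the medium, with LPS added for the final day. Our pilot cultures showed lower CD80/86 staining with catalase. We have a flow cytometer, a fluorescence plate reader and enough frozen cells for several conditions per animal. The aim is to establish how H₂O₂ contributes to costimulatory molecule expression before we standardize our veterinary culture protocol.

The usual analysis would read any catalase effect as the result of less oxidant in the cells. That assumes their oxidant production stays fixed for a week. In human monocyte-derived dendritic cells, prolonged scavenging can lower medium peroxide while raising the intracellular signal by half or so, possibly through compensatory production. The evidence is thin and may not carry over to pigs, so we will determine the direction ourselves.

1. We will verify scavenging by assaying supernatants with Amplex UltraRed and peroxidase.

2. We will stain the same cultures with CellROX on days one and seven. For each pig, the ratio will be (treated median − treated unstained median) / (untreated median − untreated unstained median). A ratio above one will not count as failed scavenging if medium peroxide has fallen.

3. The deciding experiment will cross catalase or no catalase with vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. Taking 10 µM DPI and 20 nM MitoQ as reference doses, we will titrate for a lower oxidant signal with preserved viability. Restored CD80/86 in catalase cultures will implicate increased intracellular oxidants. If the compounds mimic or deepen the catalase effect, we will favor oxidant loss.

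4. We will measure LDL uptake at both times. If it rises, we will block it and remeasure oxidants and CD80/86 to look for feedback. Antibodies against LRP1 or the LDL receptor will be checked for pig reactivity and titrated in both arms, since they can depress these markers in controls.

5. We will check specificity with glutathione peroxidase as a second scavenger, inactivated catalase and an endotoxin test.

The two compartments will be reported separately. Because CellROX is not specific for H₂O₂ and DPI also inhibits mitochondrial flavoproteins, we will describe an intracellular oxidant signal without assigning its identity or source.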